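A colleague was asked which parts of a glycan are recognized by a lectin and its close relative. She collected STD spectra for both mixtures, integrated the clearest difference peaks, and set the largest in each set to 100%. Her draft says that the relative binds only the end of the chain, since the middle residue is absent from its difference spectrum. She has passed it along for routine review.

This draft could exclude the very residue that anchors binding. Exchange can broaden a contacting residue beyond detection despite abundant ligand, leaving the chain end to claim 100%.

She should superimpose each unfiltered off-resonance spectrum on a matched spectrum of free glycan and examine all assigned peaks. If the middle residue broadens severely and selectively with the relative, she should withdraw that map. Its replacement should describe probable involvement of both regions, one shown by broadening and the other by STD. Her original reading holds if the lines stay sharp.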